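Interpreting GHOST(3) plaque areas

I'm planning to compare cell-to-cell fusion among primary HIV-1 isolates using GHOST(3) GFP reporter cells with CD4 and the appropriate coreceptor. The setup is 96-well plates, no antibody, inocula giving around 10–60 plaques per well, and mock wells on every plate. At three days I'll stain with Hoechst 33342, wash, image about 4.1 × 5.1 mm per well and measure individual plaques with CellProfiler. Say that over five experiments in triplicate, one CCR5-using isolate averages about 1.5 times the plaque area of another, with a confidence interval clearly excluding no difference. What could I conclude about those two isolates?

The sixfold range in plaque number stands out, because neighbouring plaques can merge and make a higher dose look like larger plaques. However, 60 plaques in a well of about 32 mm² is only around two per mm². Assuming diameters of roughly 100–200 µm, chance merging would inflate mean area by about 3–12% at that highest density. A 50% increase would need much larger plaques, with one isolate consistently at the top of the range and the other at the bottom. At these sparse doses, each plaque essentially starts from one infection, so inoculum mainly sets their number.

You could therefore conclude that the first isolate reproducibly forms plaques about 50% larger in area, or roughly 22% wider, consistent with greater cell-to-cell fusion and local spread in GHOST(3) CCR5 cells. GFP marks infected cells whether or not they have fused, so area reflects both processes. Report the ratio and its confidence interval with the five experiments as your independent replicates.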